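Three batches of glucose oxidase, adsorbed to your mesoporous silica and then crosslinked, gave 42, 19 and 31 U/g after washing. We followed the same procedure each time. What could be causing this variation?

My best bet is variable adsorption, with loose enzyme then lost in the washes. Glucose oxidase is roughly 8 nm across, so it barely enters pores near that size, and its binding is sensitive to pH and salt. Aim for pores of 15 nm or more, and load overnight at 4 °C in 10 to 20 mM acetate at pH 4 to 4.5, near its isoelectric point. Measure the pH after adding the silica.

Next comes crosslinking, since glutaraldehyde changes with age and too much inactivates the enzyme. Use one fresh stock, starting around 0.1 to 0.25% for an hour, and keep the time and temperature fixed.

The measurement could also be responsible. Wet silica holds very variable amounts of water, so report units per dry gram, drying a separate portion. Use little enough solid, with vigorous mixing, that oxygen doesn't limit the rate.

To separate these, first reassay all three batches together in triplicate on a dry basis. If they converge, it was the measurement. Otherwise, run three small preps, measuring activity in the starting solution, supernatant and washes, and on the solid before and after crosslinking. The step where they diverge is the one to fix.

If uptake stays erratic, switch to aminopropyl silica, which binds this acidic enzyme well at pH 6 to 7 and lets glutaraldehyde anchor it covalently.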